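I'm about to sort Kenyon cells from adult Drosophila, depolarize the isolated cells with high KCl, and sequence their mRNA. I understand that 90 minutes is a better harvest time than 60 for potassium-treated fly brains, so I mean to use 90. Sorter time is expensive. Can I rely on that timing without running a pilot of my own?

No, because that timing is established only for whole adult brains. There, an hour of KCl gives mainly stress genes and roughly doubled hr38 and sr, although an hour suffices for optogenetic or thermogenetic firing. Ninety minutes broadens and strengthens the response, without matching those methods' marker induction in living flies.

Split one sort between KCl and saline, and assay both markers by qPCR at 0, 60 and 90 minutes. If saline raises them equally, improve handling, and if nothing rises, check buffer and depolarization. Otherwise, sequence at 90 if induction over saline is greater then, and at 60 if it isn't.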